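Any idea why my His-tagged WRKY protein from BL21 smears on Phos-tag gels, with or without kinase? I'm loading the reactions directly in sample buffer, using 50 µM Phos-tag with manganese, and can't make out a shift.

My best bet is that something in your reactions is disturbing the manganese Phos-tag complex. Since the smear appears without kinase, look at what both samples share. EDTA or EGTA strips the metal, phosphate and ATP compete for binding, and high salt or leftover imidazole can distort lanes.

Precipitate the finished reactions with methanol and chloroform, or TCA followed by cold acetone washes, and dissolve them in EDTA-free sample buffer with fresh reducing agent. For a quicker fix, add 1 mM MnCl2 beyond the concentration of any chelator. Leave out ordinary prestained ladder, which often warps neighboring lanes, and fill empty wells with sample buffer.

The next possibility is the protein itself. WRKY proteins can carry bacterial DNA, oxidize at their zinc finger cysteines and get clipped in their disordered regions. To distinguish these from a buffer problem, run untreated and precipitated samples on both ordinary and Phos-tag gels. If cleanup sharpens the band, it was the buffer. If the ordinary gel also smears, try fresh 100 mM DTT and less protein, about 0.5 µg for Coomassie or 50 ng for a western. Failing that, repurify with protease inhibitors, nuclease and a 1 M NaCl wash.

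The gel is the third suspect, so include casein with and without phosphatase treatment. If that smears too, cast a new gel with fresh MnCl2, use it that day and run it cool at about 15 to 20 mA. Zinc Phos-tag in a neutral Bis-Tris gel with MOPS running buffer often resolves better and would be my fallback. Once bands are sharp, compare 25, 50 and 100 µM Phos-tag. Before blotting, wash the gel three times for 10 minutes in transfer buffer with 10 mM EDTA, then once without.

If slower forms persist without kinase, and only on Phos-tag, treat an aliquot with lambda phosphatase, since E. coli may have phosphorylated the protein. If they collapse into one band, use dephosphorylated, repurified protein as your substrate.

If you get a sharp band but no shift, check for phosphorylation with radiolabeled ATP or mass spectrometry, because some phosphorylated forms barely separate.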